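An insect physiologist might assume that the gut region richest in enzyme is best equipped to digest wood. Yet grinding a region whole includes enzymes in its wall, which probably never meet the food. Assaying the contents separately can reverse the ranking of regions.

A membrane modeller meets a similar difficulty. Calcium ions bound to lipids can lie at the same depth as ions still surrounded by water, so simulations with similar depth profiles can differ greatly in binding. In both cases, a measurement pools what belongs to a compartment with what merely adjoins it.

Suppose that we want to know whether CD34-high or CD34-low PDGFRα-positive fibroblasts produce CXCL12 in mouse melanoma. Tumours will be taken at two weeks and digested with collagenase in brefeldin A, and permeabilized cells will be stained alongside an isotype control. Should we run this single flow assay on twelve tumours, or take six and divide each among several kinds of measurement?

The single assay yields one number for two locations. The cell's interior corresponds to the gut contents, and its surface, where secreted CXCL12 can settle, to the wall. As with the ion profiles, matching totals may conceal very different states. The analogies cannot say which subset is affected, but in this tumour most CD34-low signal is external, so that subset's production would be overstated.

Choose the divided samples. Staining after permeabilization also detects captured chemokine, which brefeldin A does not remove and an isotype control cannot reveal. After about four hours in brefeldin A, including digestion, stain one aliquot intact and cold, then fix and permeabilize it. Stain another after permeabilization, matching antibody concentration and instrument settings. Correct each median for its own background, and subtract surface from total for an approximate internal signal. Since cells can also swallow protein, sort both subsets for qPCR, and call a subset a producer when internal protein and transcript agree.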